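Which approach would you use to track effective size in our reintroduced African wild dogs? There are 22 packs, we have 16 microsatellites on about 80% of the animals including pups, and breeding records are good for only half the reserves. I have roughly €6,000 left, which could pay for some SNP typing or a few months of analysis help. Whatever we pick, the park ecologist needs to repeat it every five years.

I'd use the linkage disequilibrium method in NeEstimator on your existing microsatellites, and spend the money on analysis help. Sixteen loci at 80% coverage should give useful precision in a population this small, and the software is free and easy to rerun.

Ask the analyst to build and document this routine:

1. Remove duplicate genotypes and check for null alleles and dropout.
2. Estimate Ne from adults and yearlings across all packs, using the random mating model, a 0.02 allele frequency cutoff and jackknife intervals. Compare the monogamy model, which roughly doubles the estimate and may better suit stable alpha pairs, then keep one model throughout. Overlapping generations make this mainly a trend index.
3. Run single pup cohorts through COLONY to estimate the effective number of breeders, validating parentage against the good breeding records.
4. Check the effect of pooling reserves, since mixed founder origins and translocations can depress the estimate.
5. Report heterozygosity and allelic richness alongside Ne.

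If the analyst thins close relatives for an all-ages COLONY run, keep this within about one home range and use the same rule every survey, since wider thinning may remove neighbouring breeders and lower Ne. Check it against Ne from lifetime breeding success in the well-recorded reserves.

I'd allow about €4,500 for the analysis, including a practice run by the ecologist, and keep the rest for genotyping missing breeders and archiving tissue. Store reference DNA so allele sizes can be calibrated in five years.

SNPs become preferable if you need individual inbreeding estimates or your lab is dropping microsatellites. Pedigree estimates would be worthwhile once all reserves keep good records.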